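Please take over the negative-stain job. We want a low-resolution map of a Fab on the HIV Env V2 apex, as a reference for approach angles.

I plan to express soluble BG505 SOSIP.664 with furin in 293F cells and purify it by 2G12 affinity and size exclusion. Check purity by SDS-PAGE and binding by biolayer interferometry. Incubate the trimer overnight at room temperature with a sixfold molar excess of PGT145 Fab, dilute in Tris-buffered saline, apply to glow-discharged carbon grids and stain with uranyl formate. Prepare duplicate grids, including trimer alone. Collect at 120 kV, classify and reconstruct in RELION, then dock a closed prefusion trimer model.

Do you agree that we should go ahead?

The step most likely to lose this complex is the dilution before staining, so the concentrations deserve a look. Grids typically need roughly 0.02 mg/mL trimer, or about 60 nM once glycans are counted. A sixfold excess over trimer leaves around 300 nM free Fab, because only one PGT145 binds each apex. For an affinity in the low to tens of nanomolar range, occupancy should remain around 90% or better even after re-equilibration. Your interferometry will show whether binding is much weaker than that.

Excess Fab could also clutter the background. However, each Fab is about 50 kDa against roughly 350 kDa for the glycosylated trimer, so free copies should be easy to reject during picking and classification. The bound Fab projects about 7 nm from the apex, comfortably above the roughly 2 nm resolution of stain, and the trimer-only grids will help identify it.

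Trimer quality is another possible concern, since 2G12 also captures non-native Env. Here, furin promotes cleavage, size exclusion removes aggregates and smaller species, and BG505 SOSIP.664 forms predominantly native-like trimers that should tolerate a night at room temperature. PGT145 also prefers the closed apex, making your docking model appropriate. Uranyl formate is acidic, but it fixes proteins quickly relative to the likely dissociation time.

Finally, a single Fab near the threefold axis makes the complex asymmetric. Imposing threefold symmetry would average away its tilt, but nothing in your plan calls for that, and RELION defaults to C1. The elongated complex may favour side views, which are useful for seeing the approach angle, although flattening will limit its precision.

Yes, I would go ahead as planned. I am fairly confident that the risks of dissociation and misfolding are small and that the map will serve as a low-resolution reference for approach angle.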